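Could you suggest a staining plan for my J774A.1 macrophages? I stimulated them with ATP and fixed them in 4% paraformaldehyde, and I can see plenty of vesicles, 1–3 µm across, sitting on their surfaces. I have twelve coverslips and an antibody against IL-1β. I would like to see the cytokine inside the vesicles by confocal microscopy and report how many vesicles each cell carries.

Skip the usual 0.1% Triton X-100, because these vesicles can detach from fixed cells at just 0.01% SDS plus 0.004% Triton. Instead, permeabilize with 0.0015% SDS plus 0.0006% Triton in PBS for 8 minutes at room temperature. Wash once, gently, and keep every later solution free of detergent.

Even then, staining may remove about half the vesicles, so report your counts as lower bounds. That fraction is approximate. Check yours by counting vesicles per cell in transmitted light now and again after staining.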